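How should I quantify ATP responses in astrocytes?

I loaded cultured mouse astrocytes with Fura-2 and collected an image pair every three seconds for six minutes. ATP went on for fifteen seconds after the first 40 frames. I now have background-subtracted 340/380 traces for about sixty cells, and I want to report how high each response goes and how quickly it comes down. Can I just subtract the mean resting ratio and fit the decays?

Fura-2's two signals can fade at unequal speeds, so their ratio may move even while calcium stays constant. Subtracting one number leaves that movement in your responses. A sinking ratio makes them look smaller and briefer, while a climbing one makes them look larger and longer.

Average the ratio over the cell-covered area and fit D(t) = a·exp(−bt) to your first 40 frames, letting b be positive or negative. Those frames must be free of spontaneous waves. Keep the end of the movie out of the fit, because calcium often stays raised after ATP and you would erase real signal.

Extend D over all six minutes and multiply every cell's ratio by D(0)/D(t). Now subtract each cell's corrected resting mean, omitting values beyond two standard deviations. Read the peak A at time tp, fit A·exp[−(t − tp)/τ] to the decline, and check the residuals.

Any cells that ignored ATP should now be level to the end. You can skip the correction if the drift projected over six minutes is negligible beside your weakest response.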